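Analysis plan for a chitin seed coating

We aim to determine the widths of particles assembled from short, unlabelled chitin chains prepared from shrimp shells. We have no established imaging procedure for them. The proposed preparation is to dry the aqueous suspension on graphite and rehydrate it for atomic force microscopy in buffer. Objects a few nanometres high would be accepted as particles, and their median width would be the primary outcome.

Height alone will not qualify objects. Short p-nitrophenyl-labelled cellulose, dried and rehydrated, gives poorly tracked round features on graphite but measurable sheets of similar height on mica. If chitin behaves likewise, which is uncertain, graphite widths would mislead.

We will start with freshly cleaved mica and compare it once against loaded graphite and water-only graphite, processed identically. We will rescan several fields with one probe and exclude features also found on the blank. Matching, stable particles will permit either support. If only mica gives repeatable outlines, we will use it throughout and report mica-bound, dried and rehydrated dimensions.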